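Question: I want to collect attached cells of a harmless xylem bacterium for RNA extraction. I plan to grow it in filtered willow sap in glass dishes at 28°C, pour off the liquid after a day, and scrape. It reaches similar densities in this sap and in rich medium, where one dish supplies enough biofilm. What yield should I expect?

Best answer: People will warn you that sap is too dilute, but your matching densities answer that.

Your harvest depends on cells clinging to something they never meet in their habitat. Under those circumstances a healthy population may simply stay suspended. With glass in place of willow vessel walls, you could pour most of your sample away and conclude that sap suppresses biofilm.

Yield can be poor in sap on bare glass even when it is generous in rich medium, probably because the cellulose-rich wall isn't there. Before adding inoculum or days, try mimicking the wall with carboxymethyl cellulose–dopamine. Use 20 mg/mL in water plus 20 µL of 1 M NaOH per mL, coat overnight at 37°C, and rinse three times. Coverage can rise around sixfold, but evidence is slight and RNA yield may not follow. Stain spare coated and bare dishes beside cell-free blanks, and if the coating helps, do a trial extraction from an unstained coated dish.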